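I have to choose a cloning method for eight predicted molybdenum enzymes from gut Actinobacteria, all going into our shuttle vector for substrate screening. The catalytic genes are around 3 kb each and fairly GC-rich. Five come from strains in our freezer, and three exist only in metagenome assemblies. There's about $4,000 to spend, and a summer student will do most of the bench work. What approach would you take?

I would use Gibson or HiFi assembly, amplifying the five cultured targets from genomic DNA and having the three metagenomic ones synthesized. It gives the student one protocol and tolerates internal restriction sites.

Before ordering, inspect each gene neighborhood. These enzymes often need an iron-sulfur partner, a membrane anchor and a maturation chaperone, so clone those together and preserve any Tat signal. Check the metagenomic genes against mapped reads for assembly errors. Your host must also make the right molybdenum cofactor. Enzymes from Eggerthella and its relatives are often inactive in E. coli, so use a related host such as Gordonibacter urolithinfaciens if your vector allows, and keep the native codons in that case.

For any Eggerthella-type catechol dehydroxylases, take the whole cluster, including regulators and any shared accessory genes at the end of a tandem array. Even helicase-domain and hypothetical genes can be essential, and another cluster's set may not substitute. Requirements may vary, so trim only from an active construct.

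Allow roughly $1,500 to $2,200 for three synthetic catalytic genes, $1,000 for primers, enzymes and competent cells, and $400 for whole-plasmid sequencing. Get quotes now, because high GC and accessory genes could exceed the remainder. If so, synthesize the best one or two candidates in full first.

Prepare one batch of digested, gel-purified vector and design 25 to 30 bp overlaps with moderate GC. Amplify with Q5 plus GC enhancer, using an annealing gradient and 30 to 45 seconds per kb. Assemble 50 to 100 ng of vector with a twofold molar excess of insert at 50 °C for an hour, then transform NEB 10-beta with expression repressed. Screen eight colonies and sequence two per construct. Long clusters and stubborn targets can be split into overlapping pieces, and unstable clones often behave better at 30 °C.

Golden Gate is better if your vector is already compatible and you plan to swap many promoters or partners. Having the vendor clone directly into your vector is worthwhile if time is tighter than money.

Have the student take one construct, ideally alongside a known active enzyme, through to an assay early, with molybdate in the medium. Getting active enzyme will probably take more of the summer than cloning.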